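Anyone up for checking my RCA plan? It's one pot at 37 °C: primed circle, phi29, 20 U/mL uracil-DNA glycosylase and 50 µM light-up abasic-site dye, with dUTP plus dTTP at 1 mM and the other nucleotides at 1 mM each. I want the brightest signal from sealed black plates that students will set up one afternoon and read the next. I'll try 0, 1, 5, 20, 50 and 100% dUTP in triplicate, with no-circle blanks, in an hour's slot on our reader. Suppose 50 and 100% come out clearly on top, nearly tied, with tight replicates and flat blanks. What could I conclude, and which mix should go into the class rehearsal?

The trial lasts one hour, whereas the students' plates will react for roughly a day. Tight triplicates and flat blanks would establish a reproducible, circle-dependent early signal, but the mix could still be wrong if different factors limit brightness at the two times.

Early on, signal depends on how quickly phi29 incorporates uracil, the glycosylase removes it and the dye responds. High dUTP fractions should be favoured because they put more sites into each length of product. Overnight, the supply of dye matters more. There is only 50 µM, while 5% dUTP could in principle supply 50 µM abasic sites and 20% could supply 200 µM. Conversion will be incomplete, but a mix that looks modest at one hour could still saturate the dye by the next day.

Catching up would be harmless if the high fractions kept their brightness, but that is not assured. Dense abasic sites make DNA prone to breakage during prolonged warmth, and excision near the growing end can destabilise its pairing with the circle and stall synthesis. Closely packed dyes may also quench each other or lose the neighbouring bases that support their fluorescence. These are risks rather than certain outcomes, but they could let an intermediate fraction finish ahead. The near tie between 50 and 100% does not settle this, since it could reflect dye saturation, limiting glycosylase or slower synthesis offsetting greater site density.

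Sealed black plates should limit evaporation, so drying is a lesser concern. Flat blanks at one hour, however, say little about background amplification by the following afternoon.

The supposed result would show only that 50 and 100% are brightest at one hour. Before choosing, keep the whole trial plate sealed and dark at 37 °C, and read it again after the students' actual interval, which takes only minutes on the reader. Send the mix with the highest blank-subtracted signal at that reading into the rehearsal, even if it trailed in the first hour.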